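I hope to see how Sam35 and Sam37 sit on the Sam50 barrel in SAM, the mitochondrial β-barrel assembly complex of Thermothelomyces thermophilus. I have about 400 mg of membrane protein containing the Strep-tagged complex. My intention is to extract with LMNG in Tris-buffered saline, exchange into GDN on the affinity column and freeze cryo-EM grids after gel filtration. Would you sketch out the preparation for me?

A map made that way could show Sam35 and Sam37 as they sit in an artificial pair of complexes. T. thermophilus SAM forms such dimers during LMNG extraction and GDN purification, and early addition of 200 mM arginine shifts it toward single complexes.

Work at 4 °C, checking each buffer's pH after the arginine goes in.

1. Solubilize for 1.5 hours in 40 mL of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine, 2% LMNG and protease inhibitors.
2. Clarify and load onto Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
3. Elute in that buffer plus 2.5 mM desthiobiotin.
4. Gel-filter in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, then concentrate to 5–6 mg/mL.

Some pairs can survive, so assess the concentrate by blue-native PAGE, which separates intact complexes by size, and confirm all three subunits by SDS-PAGE. Freeze grids once complete single complexes predominate.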